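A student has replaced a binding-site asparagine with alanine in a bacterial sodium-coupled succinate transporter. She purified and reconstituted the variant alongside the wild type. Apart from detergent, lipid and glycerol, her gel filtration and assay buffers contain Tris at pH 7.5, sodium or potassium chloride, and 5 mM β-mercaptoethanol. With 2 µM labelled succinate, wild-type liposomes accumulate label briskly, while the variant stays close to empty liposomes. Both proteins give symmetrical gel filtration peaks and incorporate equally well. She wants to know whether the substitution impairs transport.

**Question 1. When can a buffer make a working succinate transporter look inactive, and does that apply here?**

It can happen when an abundant additive carries the groups that the substrate site recognises. The reductant TCEP has three carboxylates and, despite its bulk, can bring dicarboxylate uptake down to background at around 5 mM. It is therefore worth reading a recipe for anything with two or more acidic groups, including material carried over with the protein.

Her reductant is β-mercaptoethanol, which has no carboxylates. Tris and the chloride salts have none either, and gel filtration has exchanged away the earlier buffers. The wild type also works in these solutions. She has no reason to change the recipe or titrate its components.

**Question 2. How should she analyse the measurements?**

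She should make the usual comparison of initial rates.

1. Subtract the empty-liposome counts at each time point to remove label retained without the transporter.
2. Convert the remaining counts to moles using the counting efficiency and the specific activity of the succinate.
3. Fit a slope to the early, linear part of each time course.
4. Divide each slope by the amount of incorporated protein.
5. Calculate relative activity as the variant's normalised rate divided by the wild type's.
6. Repeat with independent reconstitutions and report the spread. If the variant cannot be distinguished from the blank, give an upper limit on its rate.

**Question 3. What may she conclude?**

The straightforward reading is right: the substitution impairs transport under these conditions. Equal incorporation rules out a shortage of protein, and the symmetrical peak argues against gross aggregation. One substrate concentration cannot distinguish a higher Km from a lower maximum rate. To separate them, she can raise the succinate concentration and, if uptake becomes measurable, fit v = Vmax × S/(Km + S), where S is the succinate concentration.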